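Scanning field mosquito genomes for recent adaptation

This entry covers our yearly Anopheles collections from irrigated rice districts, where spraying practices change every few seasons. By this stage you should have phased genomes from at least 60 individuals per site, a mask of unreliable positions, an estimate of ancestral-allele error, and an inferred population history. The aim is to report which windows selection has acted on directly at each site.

1. Define nine classes: neutral, completed hard, completed soft, partial hard, partial soft, and a linked class for each sweep type. This choice matters most. Recently favored alleles may not have fixed, and a network shown only completed sweeps assigns most partial hard sweeps to linked and few to soft. Centering does not save them, probably because one frequent haplotype amid varied others resembles the shoulder of a completed sweep.

2. Simulate about 2,000 replicates per class under the site's history, because demography also shapes diversity.

3. Divide each region into 11 subwindows. Put the selected site in the center, or in a random flanking subwindow for linked classes, so the network learns position.

4. Draw partial sweeps' final frequencies uniformly from 0.20 to 0.99 and soft sweeps' starting frequencies up to 0.20, since the real values are unknown.

5. Impose the real masks and mispolarization rate, so training data share our data's flaws.

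6. Calculate diversity, frequency-spectrum, and linkage statistics alongside summaries of iHS and SAFE, which need phasing. Use them together, because iHS alone localizes poorly.

7. Normalize each statistic across subwindows, place related statistics in adjacent rows, and train a convolutional network. This layout exposes the spatial pattern.

8. Build held-out confusion matrices for this model and a five-class one, separating every type and position. Experience differs among labs, so confirm the benefit locally. Expect to find roughly three quarters of partial hard sweeps, with some confusion with adjacent windows and little change for the original classes. Expect to misclassify about half of partial soft sweeps.

9. Report calls as candidates, because balancing selection and introgression can mimic partial sweeps. These expectations apply to single, highly diverse populations, averaged over final frequencies, and very low diversity lowers accuracy. For a particular frequency, unphased data, or different features or architecture, simulate that case.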